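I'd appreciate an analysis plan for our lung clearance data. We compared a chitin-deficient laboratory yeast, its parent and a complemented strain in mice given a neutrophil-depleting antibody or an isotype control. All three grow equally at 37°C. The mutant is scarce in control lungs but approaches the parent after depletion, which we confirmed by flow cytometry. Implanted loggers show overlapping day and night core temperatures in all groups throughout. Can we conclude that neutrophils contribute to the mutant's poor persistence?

Yes, provided the usual comparison holds up statistically. Rescue becomes ambiguous when a treatment also cools the animals, as cyclophosphamide can, because a mutant that struggles near the nightly peak of about 38°C may recover in a cooler host. Your loggers show that the groups experienced the same temperatures, so cooling cannot explain this rescue. You can analyze the experiment as it stands.

1. Check the plated inocula to confirm that the strains were delivered in comparable numbers. Use the individual mouse as the unit of analysis.

2. Convert lung burdens to log10 values and plot every animal. Mark the detection limit, and treat any lungs without colonies as below that limit instead of discarding them.

3. In the isotype group, calculate mean log10 parent burden minus mean log10 mutant burden. Do the same in the depleted group. These are the two persistence deficits.

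4. Subtract the depleted deficit from the isotype deficit. Obtain a confidence interval from a model containing strain, treatment and their interaction, adding experimental day as a block if needed. This is the key result, because depletion may raise the parent's burden too, and you need to show that the mutant gains more.

5. Confirm that the complemented strain resembles the parent under both treatments. That ties the phenotype to the intended mutation.

6. Present the flow cytometry and logger records with the burdens, and state how complete the depletion was.

If the deficit clearly shrinks, report that neutrophils contribute to the mutant's poor persistence. Any remaining deficit could reflect surviving neutrophils, other defenses or a fitness cost within the lung, so avoid claiming that neutrophils explain everything. If the interval is wide and includes zero, describe the rescue as uncertain. Neither outcome calls for a warming experiment.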